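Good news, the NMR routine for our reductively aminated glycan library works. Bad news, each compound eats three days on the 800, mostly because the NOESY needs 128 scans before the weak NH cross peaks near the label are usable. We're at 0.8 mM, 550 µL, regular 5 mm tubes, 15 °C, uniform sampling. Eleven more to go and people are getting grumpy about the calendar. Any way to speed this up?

Yes, put the same material in less liquid. Lyophilize and redissolve in about 280 µL in a water-matched Shigemi tube, giving roughly 1.6 mM. Twice the signal means 32 scans can replace 128, so a three-day run ideally becomes 18 hours. Budget a day, desalt first because the salt concentrates too, and recheck the pH and linewidths.

Next, make sure you aren't losing NH signal to exchange. Use water flip-back, keep phosphate low, and compare quick 1D spectra at 5 and 15 °C. Cooling slows exchange and usually strengthens negative NOEs, though you'll want a common temperature for compounds you compare directly. Screen one compound from pH 6 to 10 too, since the optimum depends on the label. With 2-aminobenzoic acid, pH 9 to 9.5 may slow the amine's exchange while leaving the opened GlcNAc amide usable. Before switching, check that proton and carbon shifts match those at pH 6, as evidence of an unchanged conformation.

Nonuniform sampling at 50% can save more, but you are limited by sensitivity, and weak NOEs suffer first in reconstruction. Test it for free by discarding half the increments from an existing dataset and seeing whether your peaks survive. If only one or two resolved NH signals matter, selective 1D NOESY may do the job in a few hours.

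Move the assignment spectra to a lower-field instrument, and use a cryoprobe if you aren't already. Try the new setup on one finished compound, and if it matches, book about twelve days instead of thirty-three.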